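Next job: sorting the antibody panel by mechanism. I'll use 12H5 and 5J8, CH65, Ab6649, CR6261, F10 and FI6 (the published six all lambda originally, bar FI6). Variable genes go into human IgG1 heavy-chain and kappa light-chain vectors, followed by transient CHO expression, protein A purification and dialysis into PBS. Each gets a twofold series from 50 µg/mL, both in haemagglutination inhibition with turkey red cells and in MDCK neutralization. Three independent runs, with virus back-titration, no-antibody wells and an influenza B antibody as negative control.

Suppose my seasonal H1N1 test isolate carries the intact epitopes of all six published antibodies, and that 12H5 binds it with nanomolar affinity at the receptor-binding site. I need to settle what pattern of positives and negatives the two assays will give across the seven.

I expect all seven to neutralize, but only the four head binders to inhibit haemagglutination (HI).

| Antibody | Site | HI | Neutralization |
|---|---|---|---|
| 12H5, 5J8, CH65 | Receptor-binding site | Positive | Positive |
| Ab6649 | Lateral patch of the head | Positive, possibly weaker | Positive |
| CR6261, F10, FI6 | Stem | Negative | Positive |
| Influenza B control | None on this virus | Negative | Negative |

HI detects interference with attachment to sialic acid. 12H5, 5J8 and CH65 block the receptor pocket directly, which stops binding to both red cells and MDCK cells. The top concentration is roughly 330 nM IgG, comfortably above a low-nanomolar binding constant. Ab6649 binds away from the pocket, but a whole IgG on the head should still obstruct attachment sterically. It is the least certain of the HI positives.

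CR6261, F10 and FI6 leave the receptor pocket free, so the virus still agglutinates red cells. They prevent the low-pH rearrangement of haemagglutinin needed for fusion, which only the infection assay detects. They will probably need higher concentrations than the best head binders, but should neutralize within this series.

Could putting lambda variable domains on a kappa constant domain create false negatives? It would have to disturb the binding site badly. The antigen-contacting loops and the heavy–light variable pairing are retained, and the change lies at the far end of the variable domain. Such hybrids usually keep their specificity, and CR6261 and F10 bind essentially through their heavy chains anyway. Any effect on yield is removed by dosing purified protein, and a modest affinity change would shift an endpoint by a well or two without changing its category.

I'll keep the constructs as planned. The panel should sort into four attachment blockers, including 12H5, and three antibodies that act after attachment.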